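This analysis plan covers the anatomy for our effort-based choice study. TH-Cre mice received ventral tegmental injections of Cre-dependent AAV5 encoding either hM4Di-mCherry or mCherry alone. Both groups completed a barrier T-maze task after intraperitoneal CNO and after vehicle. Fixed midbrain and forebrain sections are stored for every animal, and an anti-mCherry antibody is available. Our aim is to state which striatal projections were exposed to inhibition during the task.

We will map projections from the mCherry-only animals and use hM4Di-mCherry staining to describe receptor location. The fusion can label a narrower territory than the neurons innervate, even after antibody amplification. Because systemic CNO acts at cell bodies, undetected axons may also lose output, and a map based on the fusion could overstate specificity.

1. We will confirm from our records that the groups are comparable in serotype, promoter, titer, volume, coordinates and expression time. If they are not, we will prepare matched animals or co-express a distinguishable cell-filling reporter with the receptor.

2. We will check that the constructs label similar cell-body populations. Spread into the substantia nigra will be recorded for each mouse, since that region supplies the dorsal striatum.

3. We will stain matched accumbens and dorsal striatal sections together and image them with identical settings. Wherever unfused mCherry extends beyond the fusion, projections will be classed as potentially affected, without implying demonstrated inhibition. If both maps concentrate in the accumbens, we will report preferential targeting. No correction factor will be applied, because evidence for the discrepancy is qualitative. Trafficking is its probable cause, but expression level and injection variability may contribute.

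4. Attributing maze behavior to accumbens-projecting neurons will require a further cohort. These TH-Cre mice would receive a retrograde Cre-dependent Flp vector in the accumbens and a Flp-dependent receptor vector in the ventral tegmental area, then perform the same task. Collaterals of those neurons would remain exposed.

5. We will describe a region as spared only if dopamine release measured there with and without CNO supports that description.

If no usable unfused reporter map can be obtained, we will report where receptor was detected and state that inhibition may have extended to other projections, including those to the dorsal striatum.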